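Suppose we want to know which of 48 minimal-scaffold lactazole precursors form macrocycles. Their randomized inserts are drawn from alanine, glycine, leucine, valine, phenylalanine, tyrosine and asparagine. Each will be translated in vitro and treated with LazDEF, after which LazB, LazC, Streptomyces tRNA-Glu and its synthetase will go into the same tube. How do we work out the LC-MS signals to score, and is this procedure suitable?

Begin with what changes the mass. Each azole removes water and two hydrogens, or 20.03 Da. Each dehydroalanine removes 18.01 Da. Ring closure then expels another water and the leader as an amide. For precursor mass P, leader amide mass L, a azoles and d dehydrations, including the two that supply the pyridine, the product mass is:

M = P − 20.03a − 18.01(d + 1) − L.

The doubly charged ion falls at M/2 + 1.007, so changing d by one moves it about 9 units.

With wild-type LazA, d depends on the schedule. Making azoles first leaves Ser10 unreacted or, if LazC comes last, dehydrates Ser4 as well. That substrate needs all five enzymes, the tRNA and the synthetase together from the beginning.

These precursors, however, use the minimal scaffold, where LazDEF followed by LazB and LazC matures most randomized sequences efficiently. Their inserts also contain no serine, threonine or cysteine, so they add no sites that could alter a or d. Keep the two-step procedure and score each precursor at its calculated mass.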